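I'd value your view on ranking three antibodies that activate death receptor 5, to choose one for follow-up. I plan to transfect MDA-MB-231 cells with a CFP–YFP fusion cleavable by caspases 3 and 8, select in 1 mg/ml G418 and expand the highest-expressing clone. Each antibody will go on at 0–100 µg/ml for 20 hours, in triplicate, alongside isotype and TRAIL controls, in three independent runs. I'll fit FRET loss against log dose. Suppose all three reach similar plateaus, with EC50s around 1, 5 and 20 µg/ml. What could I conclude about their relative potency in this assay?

Let's imagine that we pick the 1 µg/ml antibody, it disappoints, and yet the isotype and TRAIL controls looked perfect. Working backwards, what could they have missed?

We first reach the antibody tubes. DR5 signals through clustering, so a little aggregate can make one preparation unusually active. Neither control would show this, and three runs from the same stock would reproduce it. To reverse our top two, aggregate would have to inflate the leader's relative potency more than fivefold. That is possible with a stressed preparation, but nothing here suggests one. Size-exclusion chromatography before follow-up would show whether we are comparing similarly monomeric material.

One step further back, we chose a single bright clone, which might have unusual DR5 levels or apoptotic sensitivity. However, all three antibodies meet the same cells and act through the same receptor. We would expect their EC50s to shift broadly together, so a reversal is unlikely, although the absolute values may not transfer to other cells.

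Finally, could the fits mislead us? With a Hill slope of one, an antibody with an EC50 of 20 µg/ml reaches only about 83% of its maximum at 100 µg/ml, making that curve the least well anchored. But we are supposing that we see similar plateaus, and a modest error at the top would not close a fourfold gap.

So we can conclude that the 1 µg/ml antibody is the most potent in this assay, roughly five times as potent as the second and twenty times as potent as the third, with similar maximal reporter responses. Assuming the same antibody format, those ratios also hold in molar terms. They describe caspase activation at 20 hours, without telling us whether affinity or clustering explains the differences, and we should take the 1 µg/ml antibody forward.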